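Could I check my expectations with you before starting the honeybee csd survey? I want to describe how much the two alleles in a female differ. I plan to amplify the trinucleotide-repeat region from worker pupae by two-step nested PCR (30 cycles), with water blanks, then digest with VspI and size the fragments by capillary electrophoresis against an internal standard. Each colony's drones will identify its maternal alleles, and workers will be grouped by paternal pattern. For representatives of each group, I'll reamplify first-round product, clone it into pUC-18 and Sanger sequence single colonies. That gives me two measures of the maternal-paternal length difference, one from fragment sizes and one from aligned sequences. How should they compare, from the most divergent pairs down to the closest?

Your two measures read the same DNA differently: electrophoresis reports the dominant products, whereas each clone preserves one molecule, errors included. That could matter for close pairs, because a miscopied maternal allele might pass for a paternal one.

Roughly, 400 bases copied through 30 effective doublings with Taq would acquire 0.1 to 1 substitutions per clone. That could spoil an amino acid comparison, but it leaves length unchanged. Slippage does change length, although csd repeats are fairly short and interrupted. I would guess that a few percent to a tenth of molecules slip, usually by one triplet. True paternal products make up about half the pool, so they should outnumber slipped maternal copies by roughly ten to one or more. You also define each paternal pattern before cloning, so a slipped clone will usually reveal itself by failing to match it.

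These AT-rich fragments may also migrate a few bases off the standard. Both alleles share most of that offset, leaving perhaps a base of error in their difference, against steps of three.

I would expect close agreement throughout, with a slope near one and differences mostly in multiples of three, down to a single triplet or zero. Occasional clones will be a triplet out, which is most noticeable in the closest pairs. Use a proofreading polymerase, check each sequence's predicted VspI fragments against its trace, and confirm mismatches or near-identical pairs from a fresh PCR. Compare net lengths over the same segments, since opposing indels cancel and equal length does not mean identical sequence.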